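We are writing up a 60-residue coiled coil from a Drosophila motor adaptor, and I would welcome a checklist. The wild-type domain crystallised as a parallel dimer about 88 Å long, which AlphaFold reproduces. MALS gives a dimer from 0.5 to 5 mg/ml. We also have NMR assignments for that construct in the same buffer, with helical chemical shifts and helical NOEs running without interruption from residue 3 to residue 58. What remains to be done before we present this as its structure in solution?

You can write it up as an extended dimer with the data you have. Agreement among a crystal, a prediction and a mass can mislead when each chain might form a hairpin in solution, producing a shorter bundle of equal weight. That requires a turn somewhere near the middle. Your NMR data follow one continuous helix through virtually the whole chain, so there is no such turn and no need to book scattering time to look for it.

I would finish in the ordinary way.

1. Validate the crystal model. Report the resolution, R-work, R-free and geometry, and check that the side-chain density supports your sequence register along both chains.

2. Confirm that you have selected the right pair of chains from the lattice. Compare buried surface areas with PISA, and use SOCKET to identify the knobs-into-holes packing and assign the heptad positions.

3. Superpose the AlphaFold dimer on the crystal dimer. Give the backbone r.m.s.d. and the residues included, along with the per-residue confidence and the predicted aligned error between chains.

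4. Plot the measured mass at each concentration beside the value calculated for two chains. State the buffer and temperature so that readers know the conditions under which the dimer holds.

5. Display the secondary chemical shifts and helical NOEs against residue number, aligned with the secondary structure in the crystal. This is your direct evidence from solution, so it belongs in the main figure. Slight fraying at the termini is normal.

6. Deposit the coordinates and structure factors in the PDB, and the assignments in the BMRB.

In the text, say that the domain is a continuously helical dimer in solution, consistent with the crystallised coiled coil. Attribute the parallel orientation and detailed side-chain contacts to the crystal structure, and limit the claim to the isolated domain that you studied.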